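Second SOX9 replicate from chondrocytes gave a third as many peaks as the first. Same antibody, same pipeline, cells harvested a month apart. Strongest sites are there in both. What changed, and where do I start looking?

Most likely the second IP had lower enrichment. Keeping the strongest sites while losing weaker ones is the usual pattern, and a threefold change in peak count can come from a modest drop in signal. Start with the data you have by comparing unique mapped reads, duplication and the fraction of reads falling in the first replicate's peaks, then plot both samples as heatmaps over those peaks.

1. If depth is similar but signal is lower everywhere, suspect the chromatin prep or IP. Compare cell numbers, fragment sizes, fixation and antibody lot. Matrix-rich cultures fix and shear unevenly, so isolate nuclei, use fresh 1% formaldehyde for a timed 10 minutes, and aim for 200 to 500 bp.

2. If there are fewer usable reads, downsample the first replicate to match and call peaks again. A similar count means depth explains it. Sequence more if duplication is low, but repeat the ChIP with more material if it is high. Check the controls too, since a shallower input also costs peaks.

3. If the cells were passaged further or came from another donor, they may have had less SOX9. Chondrocytes dedifferentiate quickly in monolayer, and this can look just like a weak IP. Check SOX9 by western, and COL2A1 and ACAN against COL1A1 by RT-qPCR, if you saved material. The fix is early-passage cells harvested at matched density.

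Also check that the first replicate's extra peaks are real. They should be enriched for SOX motifs, often as inverted pairs, and show some signal in the second. If they are mostly motif-free promoters, the first may be the noisier sample.

If the missing sites show weak but clear signal, keep both replicates and run IDR at 0.05 on relaxed calls (p of 0.01). If they look real in the first and flat in the second, make a third, and check enrichment by qPCR at the COL2A1 intron 1 enhancer, a weaker site and a negative region before sequencing.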